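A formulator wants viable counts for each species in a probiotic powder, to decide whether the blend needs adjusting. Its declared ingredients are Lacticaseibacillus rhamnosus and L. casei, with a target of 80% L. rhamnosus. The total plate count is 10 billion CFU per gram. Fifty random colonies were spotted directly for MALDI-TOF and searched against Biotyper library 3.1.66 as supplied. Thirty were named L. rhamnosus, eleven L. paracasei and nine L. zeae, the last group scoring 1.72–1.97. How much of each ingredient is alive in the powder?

Test the nine L. zeae colonies for L. rhamnosus before calculating anything. The reason follows from how the counts arise.

A species count equals the total count multiplied by that species' share of colonies. Each colony's name, however, is merely the reference that best resembles its spectrum. Close relatives have similar protein profiles, smears vary, and commercial strains may be missing from the library. The exact cause is unproven, but L. rhamnosus can miss all thirteen of its references and weakly match L. zeae, perhaps a quarter of the time. Crediting those colonies to L. casei, because it is closer and has only one reference, wrongly assumes that many references ensure recognition.

Calls of L. rhamnosus are dependable, so errors in the opposite direction will not cancel the loss. If k doubtful colonies prove to be L. rhamnosus, its count is 10 billion × (30 + k)/50. That ranges from 6 to 7.8 billion CFU per gram, so the apparent shortfall could nearly vanish.

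Because the pattern rests on limited evidence, measure k.

1. Review the rankings. Only a high-scoring near tie between L. casei and L. zeae, around 2.2, would tentatively point to L. casei.
2. Repeat weak spots with 70% formic acid.
3. Run L. rhamnosus PCR with primers that exclude L. zeae and L. casei. Known L. rhamnosus must amplify, while those two and L. paracasei must not.
4. Take negatives with amplifiable DNA through L. casei and L. paracasei assays, then housekeeping gene or genome sequencing.
5. Verify positives independently. Here 16S can support L. rhamnosus, but resolves L. casei and L. zeae poorly.
6. Reconcile with the ingredients. The declared L. casei is probably the L. paracasei, at about 2.2 billion CFU per gram.

Allow for sampling error before adjusting the blend. Before reporting true L. casei as absent, note that n picks miss a fraction p with probability (1−p)^n. Thus 95% detection requires n = ln(0.05)/ln(1−p), or 59 picks at 5%. Also test pooled growth and powder by PCR, where a powder-only signal suggests rare or nonculturable cells.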